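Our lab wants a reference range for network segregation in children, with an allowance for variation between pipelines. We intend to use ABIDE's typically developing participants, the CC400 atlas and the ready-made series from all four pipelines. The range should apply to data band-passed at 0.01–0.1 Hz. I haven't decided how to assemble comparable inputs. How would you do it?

Your range will carry a claim about processing that you didn't witness. Such claims can be wrong, and pooling files on the strength of them turns a missed step into apparent variation between methods.

Simply collecting everything marked "filtered" would do that. In ABIDE, three pipelines deliver band-passed series under that name, but NIAK delivers a duplicate of its unfiltered ones. Unfiltered data tend to show slightly less segregation, so your range would probably be pulled down and widened.

Start with both variants for every child. Find the maximum absolute difference within each pair, and examine power above 0.1 Hz with the correct site repetition time, so that you know what each file contains. Build your inputs by running a single band-pass on the unfiltered series. Then compare pipeline gaps before and after matching. Expect much of NIAK's gap to remain, and if its segregation is near zero, check region ordering and alignment before including it in the range.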